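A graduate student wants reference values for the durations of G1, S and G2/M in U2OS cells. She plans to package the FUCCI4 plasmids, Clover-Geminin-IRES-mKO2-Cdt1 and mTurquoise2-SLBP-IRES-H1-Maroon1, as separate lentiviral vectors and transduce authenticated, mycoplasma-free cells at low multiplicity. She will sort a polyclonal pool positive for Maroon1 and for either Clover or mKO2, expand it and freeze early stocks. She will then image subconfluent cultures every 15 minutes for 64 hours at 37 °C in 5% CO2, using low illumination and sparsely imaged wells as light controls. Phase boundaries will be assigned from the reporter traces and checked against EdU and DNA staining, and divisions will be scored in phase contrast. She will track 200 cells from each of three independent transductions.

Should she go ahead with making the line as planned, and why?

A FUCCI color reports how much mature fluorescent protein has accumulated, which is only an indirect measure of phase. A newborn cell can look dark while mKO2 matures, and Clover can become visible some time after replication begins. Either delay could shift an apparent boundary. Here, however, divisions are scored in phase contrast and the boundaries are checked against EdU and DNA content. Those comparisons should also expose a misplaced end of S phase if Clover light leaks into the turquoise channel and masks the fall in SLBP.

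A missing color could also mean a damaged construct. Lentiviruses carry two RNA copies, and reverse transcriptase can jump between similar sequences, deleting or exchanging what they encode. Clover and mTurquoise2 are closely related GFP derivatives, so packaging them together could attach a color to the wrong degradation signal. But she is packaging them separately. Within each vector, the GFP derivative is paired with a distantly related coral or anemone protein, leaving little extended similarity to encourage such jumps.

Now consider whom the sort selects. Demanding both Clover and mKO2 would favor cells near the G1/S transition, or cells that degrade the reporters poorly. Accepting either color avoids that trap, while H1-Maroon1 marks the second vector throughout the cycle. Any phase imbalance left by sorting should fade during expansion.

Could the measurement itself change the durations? Light could, but the sparsely imaged wells test for that. An effect of the reporters would be harder to see, because every well and all three transductions would share it. Three of them are only fragments carrying degradation signals. The fourth is an intact linker histone, whose normal job is to compact chromatin. Expressing extra H1 through weeks of expansion risks slowing the cycle, and low multiplicity limits the dose without showing that it is harmless. She could end up with precise, reproducible durations for cells that no longer behave like ordinary U2OS.

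That risk might be worth taking if she needed to see chromosomes condense. But Cdt1, Geminin and SLBP already distinguish G1, S and G2, and phase contrast supplies the division that ends G2/M. Even in the sort, mTurquoise2 can identify the second vector, with any phase bias fading during expansion.

She should therefore remove H1-Maroon1 from the SLBP plasmid before packaging and build the line with the other three reporters, checking its growth against untransduced cells before starting the movies.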